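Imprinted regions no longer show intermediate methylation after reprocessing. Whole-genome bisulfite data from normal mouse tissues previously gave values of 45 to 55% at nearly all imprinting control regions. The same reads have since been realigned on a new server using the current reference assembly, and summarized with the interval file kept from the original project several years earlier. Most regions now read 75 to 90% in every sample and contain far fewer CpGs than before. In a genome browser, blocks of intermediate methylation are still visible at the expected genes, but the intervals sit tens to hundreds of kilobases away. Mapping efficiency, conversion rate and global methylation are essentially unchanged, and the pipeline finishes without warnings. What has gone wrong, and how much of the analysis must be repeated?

The interval file almost certainly belongs to an older assembly than the new alignments, for example mm9 or mm10 coordinates applied to GRCm39. The intervals now sample ordinary, CpG-poor, highly methylated DNA. No warning appears because the coordinates remain valid positions.

The alignments and per-CpG calls can be kept. Only the regional summaries, and the statistics and figures derived from them, need repeating.

1. Identify the original assembly from the project records or the chromosome lengths in an old BAM header.

2. Convert the intervals with UCSC liftOver and the matching chain file, or obtain a published list on the new assembly. Inspect any that fail, split or change length appreciably, and locate these by aligning their original sequence with BLAT.

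3. Check in the browser that H19, Snrpn, Peg3 and Igf2r intervals now overlie the intermediate blocks.

4. Rerun the summaries. CpG counts should return to roughly their former numbers and methylation to 45 to 55%.

5. Check every other inherited coordinate file, including blacklists, CpG islands and SNP masks, and repeat any step that used a mismatched one.

Avoid redrawing intervals around the visible blocks, since that selects for the expected result. Putting the assembly in each filename and adding an automatic check for intermediate imprint methylation in normal samples should prevent a recurrence.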